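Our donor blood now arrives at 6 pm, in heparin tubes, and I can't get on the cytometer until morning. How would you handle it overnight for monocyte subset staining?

I'd stain the whole blood that evening, fix it and acquire in the morning. It takes about an hour and avoids the shifts in CD16 and monocyte recovery that come with overnight storage.

Add Fc block to 100 µL of blood, then stain for 20 minutes in the dark with CD14, CD16, HLA-DR and ideally a CD3/CD19/CD56/CD66b dump. Add 2 mL of a fixing lysis buffer, such as 1x BD FACS Lysing Solution, for 10 minutes, wash twice, and store in staining buffer at 4°C in the dark. Avoid leaving cells in fixative overnight, which can damage tandem dyes, and treat your compensation controls the same way. Gate on HLA-DR so that NK cells and neutrophils don't contaminate the CD16+ subsets.

If you only have a few minutes, add a stabiliser such as TransFix on arrival, after checking that your clones tolerate it. Failing that, keep the tubes capped at room temperature and stain first thing, accepting that intermediate and nonclassical percentages will be less reliable. Ask for EDTA tubes if you only need phenotyping, since they give fewer platelet-monocyte aggregates.

Whichever you choose, keep the time from draw to staining consistent. If you can get a daytime draw from two or three donors, compare immediate acquisition with your overnight method before committing study samples.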